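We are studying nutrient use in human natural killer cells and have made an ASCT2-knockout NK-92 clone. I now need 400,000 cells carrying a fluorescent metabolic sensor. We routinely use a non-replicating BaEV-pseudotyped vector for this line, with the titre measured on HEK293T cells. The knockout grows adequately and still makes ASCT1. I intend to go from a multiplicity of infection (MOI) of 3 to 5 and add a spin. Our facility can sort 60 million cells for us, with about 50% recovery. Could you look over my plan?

The biggest risk is that your titre no longer applies. It mainly measures entry through ASCT2. Human ASCT1 supports strong BaEV-driven fusion but very little vector entry, so the effective titre may fall a thousandfold or more. Your higher dose adds less than twofold, and spinning typically adds only severalfold. The evidence is limited and comes from engineered HEK293T cells, so check your own clone as follows.

1. Decide whether you need BaEV. VSV-G does not depend on ASCT2, although NK cells can be difficult to transduce with it, so test any replacement too.

2. Pilot MOIs of 1, 3 and 10 on the exact clone. Include parental NK-92 cells and a control lacking both ASCT1 and ASCT2. Do not substitute a supposedly resistant line from another species, because it has transporters of its own.

3. Treat all samples identically, including the spin. Spinning can lift background to around 0.1%, which may rival your signal.

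4. Acquire enough events to count about 100 positives. At 0.1%, that means 100,000 cells. Subtract the double-knockout background to obtain the positive fraction f.

5. Calculate relative efficiency as r = −ln(1 − f)/MOI. Predict other doses with f = 1 − exp(−r × MOI), staying within the range you tested.

6. Calculate the sorting load as 400,000/(f × 0.5). Your allowance of 60 million cells requires f to be at least about 1.3%. If f were 0.2%, you would need 400 million cells, along with the vector to treat them.

7. If the load is too great, change the delivery method, or sort a small population and expand it. After expansion, recheck ASCT1 and ASCT2 expression. Rare positives may be unusual cells, including any contaminants that retain ASCT2, and those would undermine your metabolic comparison.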